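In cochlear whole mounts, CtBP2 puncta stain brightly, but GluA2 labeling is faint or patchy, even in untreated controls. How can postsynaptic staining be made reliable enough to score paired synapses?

Overfixation is the likeliest cause, since GluA2 is much more sensitive to it than CtBP2. Perfuse fresh 4% formaldehyde through the round and oval windows immediately, postfix for only 20 to 60 minutes, and incubate the primaries overnight at 37 °C.

If that isn't enough, work through these:

- Poor penetration gives labeling that is best at cut edges. Remove the tectorial membrane, freeze and thaw in 30% sucrose, and block in 5% horse serum with 0.3 to 1% Triton X-100.
- Weak detection gives uniformly faint puncta. Use mouse IgG2a anti-GluA2 (clone 6C4) at 1:500 to 1:2,000 alongside IgG1 anti-CtBP2, with isotype-specific secondaries applied twice for an hour at 37 °C. Try a fresh lot if it stays dim.
- Prolonged decalcification can cost signal. Stop EDTA as soon as the bone is soft, usually within two or three days for adult mice.

The quickest test is to fix one control ear briefly and the other as usual, then split pieces from each between your current incubation and 37 °C. For tissue already overfixed, try citrate antigen retrieval on a spare piece, or use PSD-95 or Homer1 instead.

Include a young control in every batch, and score only when about 95% of its ribbons are paired, so that failed staining isn't counted as orphan ribbons.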